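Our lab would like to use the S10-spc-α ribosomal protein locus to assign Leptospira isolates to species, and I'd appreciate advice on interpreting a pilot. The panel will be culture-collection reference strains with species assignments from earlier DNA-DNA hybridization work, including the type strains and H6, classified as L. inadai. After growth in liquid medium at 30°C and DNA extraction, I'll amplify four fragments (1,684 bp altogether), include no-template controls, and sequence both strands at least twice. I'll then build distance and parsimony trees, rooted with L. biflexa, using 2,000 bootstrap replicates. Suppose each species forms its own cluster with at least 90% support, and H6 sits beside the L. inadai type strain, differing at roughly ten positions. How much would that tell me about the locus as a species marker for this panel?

The S10-spc-α locus encodes mostly ribosomal proteins, which are conserved enough to amplify across the genus but accumulate substitutions as lineages diverge. It works as a species marker when strains of one species group together and apart from the others. Because DNA-DNA hybridization measures relatedness across the whole genome, your reference assignments provide an independent test of that.

The comparison does rely on the stocks being what their labels say, and Leptospira collections maintained by serial passage can suffer mix-ups. Could that explain H6? Replacement by another species would put it in the wrong cluster, while replacement by the L. inadai type strain would give an essentially identical sequence. Ten differences in 1,684 bp, about 0.6%, read on both strands, is what you would expect of a distinct strain of the same species. A swap would have to involve another L. inadai strain, which would leave the species-level conclusion intact, so H6 gives you no reason for doubt.

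Your result would be strong evidence that the locus is a good species marker for this panel. It recovers every hybridization-defined species with at least 90% bootstrap support, and it places H6 in L. inadai as expected. You can report complete agreement with the reference assignments and go on to assign isolates that fall within those clusters to the corresponding species.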